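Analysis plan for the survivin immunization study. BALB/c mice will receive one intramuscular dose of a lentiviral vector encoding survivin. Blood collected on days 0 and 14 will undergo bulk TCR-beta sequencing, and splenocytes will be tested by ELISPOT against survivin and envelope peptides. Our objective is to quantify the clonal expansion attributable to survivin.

The primary contrast will be against sequenced empty-vector recipients, matched for production, dose, route and schedule. Baseline comparisons are insufficient because vector alone may reduce diversity about tenfold, however strongly ELISPOT favors survivin. That magnitude is uncertain, and our controls will establish it locally.

At equal depth, we will derive D = exp(−Σ p ln p) from clonotype frequencies and compare individual log10(D_day14/D_day0) values between arms. Only an excess decline will be assigned to survivin. We will also compare V/J usage and the summed frequency of clones exceeding 1%, which may distinguish the arms better.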